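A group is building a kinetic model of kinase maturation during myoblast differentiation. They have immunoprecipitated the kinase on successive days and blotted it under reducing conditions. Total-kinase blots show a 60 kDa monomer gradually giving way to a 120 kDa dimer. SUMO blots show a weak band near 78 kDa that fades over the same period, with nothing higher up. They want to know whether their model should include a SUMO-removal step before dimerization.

Start from what produces a band. Within the linear range, for a given antibody:

Signal ∝ transferred subunits × fraction modified × fraction of epitopes accessible.

Inferring SUMO removal assumes that the last factor stays constant. Yet a dimer that survives SDS presumably retains structure, and its SUMO accessibility can approach zero even on a blot. Removal and concealment therefore predict the same fading signal. Normalizing to total kinase cannot separate them, because each antibody has its own accessibility factor.

It follows that accessibility must be restored by turning dimers into monomers before probing.

1. Immunoprecipitate with NEM to prevent SUMO loss, and split the washed beads evenly. Prepare one aliquot in the usual way.
2. Incubate the others at length in 2× SDS loading buffer containing 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue. Provisional times are 5, 15, 30 and 60 minutes at 95°C. Go cooler and longer if fragments or aggregates form.
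3. Blot for total kinase and adopt the mildest condition giving nearly complete conversion. Monomer must rise as dimer falls, or the treatment may merely be reducing the first factor.
4. Probe paired reference and dissociated aliquots for kinase and SUMO, including a SUMO-positive control. Look for coincident bands near 75–80 kDa, with another 15–20 kDa for each further SUMO.
5. Compare against the reference, since some modified monomer was already present. Where it is abundant, isolate the dimer before dissociating it.
6. Verify the band's identity with a SUMO protease.

If SUMO emerges as the dimer comes apart, the model should not require removal before assembly. If none emerges despite successful conversion and a working control, removal remains plausible. Masking has been described for very few proteins, so this comparison must decide the matter here. It does not supply a modified fraction to fit as a parameter.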